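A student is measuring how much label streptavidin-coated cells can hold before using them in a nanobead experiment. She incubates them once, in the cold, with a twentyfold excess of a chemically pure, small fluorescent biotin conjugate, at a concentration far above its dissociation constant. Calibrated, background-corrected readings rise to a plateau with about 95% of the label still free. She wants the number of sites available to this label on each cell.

With A sites, b occupied and usable label at concentration C, effectively irreversible binding follows db/dt = k_on × C × (A − b).

For antibody-coated beads, C may collapse unnoticed if only a minority bind well, making fresh additions necessary. Here every label molecule is identical, so 95% free means that C stays nearly constant.

Integrating from b(0) = 0 therefore gives b(t) = A(1 − exp(−kt)), where k = k_on × C. Binding stops because the sites fill. She should fit her single time course and report A as the capacity for this label.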